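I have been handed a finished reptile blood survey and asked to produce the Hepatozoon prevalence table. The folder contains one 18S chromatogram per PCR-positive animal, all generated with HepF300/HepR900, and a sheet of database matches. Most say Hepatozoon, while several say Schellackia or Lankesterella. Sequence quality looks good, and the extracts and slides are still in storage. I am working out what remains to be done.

Those eimeriorinid matches came from primers that prefer eimeriorinids to their intended target when an animal carries both. However good the traces look, Hepatozoon could be underneath, so simply tallying matches risks an undercount.

I will label those animals undetermined and pull their extracts for hemogregarine-specific PCR or melt-curve qPCR. Gamonts on a slide would also show hemogregarine infection, but I will write "not detected" only when the independent molecular test is negative. Since the evidence for masking is slim, I should also sequence products from mixtures I prepare myself.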